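A structural biologist naturally assumes that a protein eluting where four subunits should elute has four subunits. Yet a six-subunit assembly can emerge there too, because shape and dissociation also affect elution. A shape-independent mass measurement tells them apart.

A beer analyst might likewise identify coumaroylserotonin by its mass. An infection marker from mouldy malt weighs exactly the same, but has an oxygen elsewhere, as its fragments reveal. Both mistakes come from letting one property establish identity.

**Exercise.**

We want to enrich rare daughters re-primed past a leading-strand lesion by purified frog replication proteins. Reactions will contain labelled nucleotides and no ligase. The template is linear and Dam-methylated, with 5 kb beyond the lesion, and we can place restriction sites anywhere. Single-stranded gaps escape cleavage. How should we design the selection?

**Solution.** Selecting by survival also relies on one property, and will collect any unrelated molecule that survives. Resistance here is like elution position or mass. With yeast proteins, some lagging-strand daughters withstand cutting 20 nucleotides past the lesion, for reasons unknown. A site placed there to preserve short gaps might therefore overstate frog re-priming too.

Stagger three unique sites from about 20 to 85 nucleotides. Yeast gaps can outlast that whole window, although frog gaps may be shorter. Digest full-length DNA with DpnI plus the nearest one, two or three enzymes. Testing for duplex farther downstream would pass both daughters, so follow the beer analyst and inspect components, using native then denaturing electrophoresis. Choose the narrowest window in which Okazaki fragments vanish while stalled and restart strands remain.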